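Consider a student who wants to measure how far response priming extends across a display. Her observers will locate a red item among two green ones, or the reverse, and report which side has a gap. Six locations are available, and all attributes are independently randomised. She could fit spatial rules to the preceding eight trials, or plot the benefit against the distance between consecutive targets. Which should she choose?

The plot offers fine detail in space but only one point in time. Such a map describes a lingering effect fully only if its shape stays constant as it fades, and the map cannot test that assumption.

For response priming there is reason to doubt it. The last response may help only at its own location, while earlier ones give some help elsewhere. This pattern is unexplained and rests on little evidence, so she must estimate its size herself. If it is present, her plot would show a sharp peak at zero distance and understate the reach of priming.

She should use the longer history. Coding a response match k trials back as R_k = +0.5 and a mismatch as −0.5, she forms H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention and d_k is the distance between targets. This suggested regression predictor has three versions: g = 1 everywhere, g = 1 at zero distance and 0 elsewhere, and g = exp(−d/σ). She fits each by maximum likelihood for every observer, alongside colour and position terms, and compares AIC. Because even a winning graded model can predict too much transfer at lag one and too little afterwards, she finishes by overlaying predicted and observed benefits at each lag.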